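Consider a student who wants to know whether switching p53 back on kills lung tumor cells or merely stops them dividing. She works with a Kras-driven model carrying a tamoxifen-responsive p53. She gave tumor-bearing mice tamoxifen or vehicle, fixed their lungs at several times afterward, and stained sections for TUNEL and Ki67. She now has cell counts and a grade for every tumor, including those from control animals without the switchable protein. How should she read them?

Ask first where the cells were when p53 came on. That matters because Kras-driven lung tumor cells grown on plastic can arrest without detectably dying, although they both arrest and undergo apoptosis in Matrigel or in a tumor. If she were using a dish to predict a tumor's fate, I would have her measure death in 3D, with monolayers beside it. Labs disagree about how widely that effect holds, so she would need the comparison to check her own lines.

But her cells were in the lung. No culture stood in for the tumor, so culture format cannot have hidden anything, and the ordinary analysis is right.

She should divide TUNEL-positive tumor cells by all tumor cells counted, and do likewise for Ki67. She then compares tamoxifen with vehicle at each time, treating each mouse as a replicate. She should keep grades separate, since high-grade tumors may account for most of the response. More TUNEL supports killing, and less Ki67 supports arrest, provided the animals without the switch show neither change. She may well find both.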